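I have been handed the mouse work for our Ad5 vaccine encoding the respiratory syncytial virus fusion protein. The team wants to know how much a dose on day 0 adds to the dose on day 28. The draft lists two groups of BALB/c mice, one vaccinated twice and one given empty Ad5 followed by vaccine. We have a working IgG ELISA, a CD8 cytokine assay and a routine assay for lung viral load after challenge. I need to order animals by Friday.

What does that second group stand for? It is meant to represent a mouse that skipped the prime, but that mouse would have no immunity to Ad5. In mice, earlier Ad5 usually weakens or abolishes antibody and CD8 responses to whatever Ad5 encodes next. I would probably be handicapping the control and crediting the gap to the prime.

The change that matters most is adding a buffer-first group as my primary comparator. I will order four groups and match dose, route and timing: vaccine twice (A), buffer then vaccine (B), empty vector then vaccine (C), and buffer twice (D) for the challenge baseline.

On mean log titers, A − B answers the team's question. C − B gives me the vector effect, and A − C gives the antigen-specific effect. Those two sum to A − B, so whenever the vector lowers titers, the draft's comparison comes out too large.

I will estimate C − B separately for IgG, CD8 cells and lung virus, with confidence intervals and two-sided tests. I need both sides because antibodies occasionally rise after Ad5 exposure, as with epitopes displayed on the capsid fiber or, for unknown reasons, Friend virus antigens. The draft would then undersell the prime. If A resembles C and both beat B, vector exposure may account for much of the benefit.

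Before ordering, I should confirm that our insert contains a known CD8 epitope for BALB/c mice, or a blank assay will tell me little. I will also schedule a bleed before day 28 to confirm anti-Ad5 antibodies in A and C. And I need the lung assay's detection limit, since finding no virus in either A or C would not make them equivalent.

I expect suppression, but labs get mixed results even on similar schedules. I will let our own C − B settle the direction.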